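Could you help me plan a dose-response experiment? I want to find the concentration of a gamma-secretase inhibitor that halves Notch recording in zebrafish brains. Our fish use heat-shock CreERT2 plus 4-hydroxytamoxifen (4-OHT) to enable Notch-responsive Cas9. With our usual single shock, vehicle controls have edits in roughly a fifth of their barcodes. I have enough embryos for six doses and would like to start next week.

First raise your baseline, which leaves little room to resolve inhibition. A couple of extra daily shocks will barely help, probably because each recombines few cells.

At 8 hours post-fertilization, apply 37°C for 35 minutes, then keep embryos in 10 µM 4-OHT. At 24 hours, start 16 thermocycler pulses (25 minutes at 37°C, 45 at 28.5°C), with one embryo per PCR tube. Controls may approach four fifths edited, but evidence is sparse, so pilot editing and survival. Maintain inhibitor throughout, retain the shorter amplicons that pulsing produces, and fit edited fraction against dose.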